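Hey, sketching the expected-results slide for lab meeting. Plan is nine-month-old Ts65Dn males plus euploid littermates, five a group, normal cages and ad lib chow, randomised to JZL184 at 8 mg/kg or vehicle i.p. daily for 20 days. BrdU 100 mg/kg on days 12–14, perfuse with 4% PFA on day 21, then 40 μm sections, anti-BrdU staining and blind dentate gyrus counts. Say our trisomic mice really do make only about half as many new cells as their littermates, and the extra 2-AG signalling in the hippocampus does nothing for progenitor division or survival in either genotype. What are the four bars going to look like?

Following the label, I expect BrdU to enter cells in S phase on days 12–14, with the unused portion cleared within hours. Over the next seven to nine days, labelled cells divide, die or stay locally, so the count reflects proliferation plus early survival. That chase is too short for dilution to erase much labelling, and by your assumption 2-AG changes neither division nor survival. Sectioning and staining losses should be shared across groups.

I do wonder whether JZL184 could act indirectly through appetite and body mass. But BrdU is dosed per kilogram, and shifting neurogenesis appreciably would take something like sustained food restriction or marked obesity. Twenty days on ordinary ad lib chow is unlikely to produce either, and your dosing weights will show it if it happens.

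So I would draw two tall bars and two half-height bars. With euploid vehicle set to 100%, euploid JZL184 is about 100%, Ts65Dn vehicle about 50% and Ts65Dn JZL184 about 50%. I would label the axis as BrdU-positive cells per dentate gyrus and describe a genotype effect with no drug effect or interaction, meaning no rescue.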